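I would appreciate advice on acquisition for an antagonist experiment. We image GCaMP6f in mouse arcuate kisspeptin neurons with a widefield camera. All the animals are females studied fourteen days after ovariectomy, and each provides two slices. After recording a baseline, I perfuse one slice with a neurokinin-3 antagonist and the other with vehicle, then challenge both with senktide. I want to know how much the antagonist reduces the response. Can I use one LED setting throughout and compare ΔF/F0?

Yes, one setting is appropriate. Shared illumination becomes troublesome when intact and gonadectomized animals are compared, because these neurons can be several times brighter at rest after gonadectomy. Your mice all have the same surgery and recovery time, and each supplies both treatments, so that difference cannot separate your groups. Proceed as you intended.

1. Choose the setting on pilot slices given vehicle and senktide, since these should produce your largest signals. Resting cells should be clearly visible, and peaks should stay comfortably below the camera's maximum.
2. Write down the LED power, exposure, gain and frame rate, and keep them for the whole experiment.
3. Randomly assign each mouse's slices to antagonist or vehicle, balancing recording order and position along the arcuate nucleus.
4. Record the baseline, pretreatment and challenge on the same schedule in both arms, with equal temperature, flow and solvent concentration.
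5. Outline the cells and subtract background. Inspect the recordings for movement, bleaching and saturated pixels, as you would in any imaging experiment.
6. Take each cell's F0 from event-free frames before pretreatment, so that the antagonist cannot affect the denominator. Calculate ΔF/F0 = (F − F0)/F0, where F is the fluorescence in each frame.
7. Measure the peak or area within a response window chosen in advance. If you also count events, apply the same threshold rule relative to each cell's noise.
8. Average the cells within each slice and compare treatments as pairs within mice, or fit a mixed model with cells nested in slices and animals. Report the reduction with its confidence interval.

There is no need to give the two arms different illumination.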